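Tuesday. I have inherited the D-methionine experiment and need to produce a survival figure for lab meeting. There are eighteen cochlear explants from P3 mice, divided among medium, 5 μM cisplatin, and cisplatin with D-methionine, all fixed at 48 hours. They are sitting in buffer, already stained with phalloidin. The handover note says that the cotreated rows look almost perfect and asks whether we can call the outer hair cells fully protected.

Perfect rows only tell me about the surface. With cisplatin, a hair cell can lose its body while its bundle and cuticular plate stay in place. I should allow for several percent of cells doing that, which is enough to make partial protection look complete. I don't know the rate with D-methionine, so I need to look underneath.

Since the tissue is still available, I'll add anti-myosin VIIa to all three groups. I'll collect stacks through the cell bodies along 220 μm stretches, 20% in from each end, and keep the two regions apart. Scoring has to be slice by slice, or a neighboring body could appear to belong to a stranded bundle.

My sheet needs columns for bundle with body, bundle alone, and body alone. Only the first enters the figure, as 100 × treated mean / medium mean. Bodies alone may be living cells, so I'll show them alongside.

If the cotreated intact counts match the controls within a tight interval, I can say that structure was preserved at 48 hours. Function would need its own test.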